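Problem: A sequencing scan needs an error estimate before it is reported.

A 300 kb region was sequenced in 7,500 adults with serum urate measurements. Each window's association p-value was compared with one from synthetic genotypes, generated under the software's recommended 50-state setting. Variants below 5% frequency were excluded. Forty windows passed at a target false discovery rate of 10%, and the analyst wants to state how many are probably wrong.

Reporting four false windows may understate the errors. Hidden Markov model knockoffs, these synthetic controls, can overshoot the target with marginal p-values, despite 50 states and only common variants.

Rerun with sequential regression knockoffs: regress each dosage on neighbors outside its tightly linked cluster and their existing knockoffs, then add permuted residuals to the fit. Test generator and score together on hundreds of traits simulated from your genotypes, averaging the noncausal fraction of selections (zero when empty). Until that average meets the target, label 10% as nominal and possibly too low.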